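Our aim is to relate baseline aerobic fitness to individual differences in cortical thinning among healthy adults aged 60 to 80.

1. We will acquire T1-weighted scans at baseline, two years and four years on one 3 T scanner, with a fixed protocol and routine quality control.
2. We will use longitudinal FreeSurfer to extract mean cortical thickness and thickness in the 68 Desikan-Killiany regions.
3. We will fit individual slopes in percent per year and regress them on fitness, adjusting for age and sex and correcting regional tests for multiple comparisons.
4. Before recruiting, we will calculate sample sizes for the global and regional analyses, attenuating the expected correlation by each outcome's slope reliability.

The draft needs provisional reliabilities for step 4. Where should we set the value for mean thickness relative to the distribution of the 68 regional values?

Mean thickness averages over the whole cortex, which tempts me to put its reliability near the top of the regional values. But step 4 needs the reliability of a slope, meaning the share of variation in fitted slopes that reflects real differences in thinning. With scans at zero, two and four years, the slope's error variance is one eighth of the single-scan error variance, assuming independent visits. That factor applies to every outcome, so it cannot settle their order.

I next consider which errors averaging removes. Local surface misplacements should largely cancel. Hydration, head position, subtle motion and shifts in image contrast can move thickness across much of the cortex together, and those errors survive in the mean. One scanner and a fixed protocol eliminate site effects, and longitudinal FreeSurfer reduces processing noise, but neither makes a participant's three sessions identical.

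The mean also has a different amount of real variation to detect. If some people thin quickly in temporal cortex and others in frontal cortex, averaging cancels part of that signal too. Healthy adults may differ only modestly in their overall rate, while a noisier region may have a much wider spread of true rates. Expressing slopes as percentages does not help, since it rescales signal and error almost equally.

So the mean comes out ahead only to the extent that true thinning is more widely shared across regions than measurement error is. Nothing in the outline establishes that. I expect it to beat small, poorly segmented regions such as the frontal pole, but I see no assurance that it beats large, well-measured ones. An optimistic guess would be costly, because required sample size scales roughly inversely with reliability. Assuming 0.8 when the truth is 0.6 would leave the study with three quarters of the people it needs.

I would provisionally set mean thickness at the median of the 68 regional reliabilities and show the sample size at their lower quartile as a sensitivity check. I am unsure of its exact rank, but fairly sure that averaging alone does not justify budgeting for a value near the top.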